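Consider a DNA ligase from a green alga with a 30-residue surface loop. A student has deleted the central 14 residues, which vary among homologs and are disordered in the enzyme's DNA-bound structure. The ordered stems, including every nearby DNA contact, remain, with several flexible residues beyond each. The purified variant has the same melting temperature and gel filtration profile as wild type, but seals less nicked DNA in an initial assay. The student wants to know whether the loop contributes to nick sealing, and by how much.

The meaning of a deletion depends on what was removed. When its boundaries include an ordered hinge residue that positions the substrate, loss of that one residue can make an entire loop seem essential. This is a particular risk with endpoints copied from a homolog, and it calls for a boundary add-back and a point mutant.

Here the cut lies wholly within the disordered, variable interior, and the enzyme's own structure shows that the neighboring contacts are retained. There is no missing hinge residue to restore. The ordinary comparison of deletion and wild type is appropriate, and it proceeds as follows.

1. Measure both protein concentrations by the same method and confirm similar purity, since errors here pass directly into the activity ratio.
2. Prepare serial dilutions of each enzyme over about a thousandfold range. Hold nicked DNA, cofactor, magnesium, temperature and reaction time constant, and include a reaction without enzyme.
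3. Stop the reactions, separate the strands on a denaturing gel and calculate the fraction sealed.
4. Read from each curve the enzyme concentration that gives the same conversion, well below the plateau. Divide the variant's value by the wild-type value to obtain the fold increase in enzyme requirement.
5. Repeat with independent protein preparations and report the ratio with its uncertainty.

The melting and gel filtration data argue against misfolding or aggregation. A reproducible increase in enzyme requirement therefore supports the straightforward conclusion that the loop body probably contributes to nick sealing. Binding and kinetic measurements can then explore whether it helps the ligase capture DNA or acts at a later step.

The conclusion should name the residues removed and the substrate used. Other activities, such as joining blunt ends, need their own measurements.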